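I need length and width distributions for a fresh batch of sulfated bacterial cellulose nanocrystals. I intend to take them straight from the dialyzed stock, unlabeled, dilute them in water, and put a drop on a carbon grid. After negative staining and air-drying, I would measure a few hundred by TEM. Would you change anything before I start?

Staining and air-drying is the standard preparation, and its flaw here is minor: you will get some small aggregates. Drying becomes a real obstacle when GFP-labeled crystals are mapped wet and must be found again by TEM. Those move and tend to clump, which is the reason for depositing them in 1% gelatin.

Yours are unlabeled, and you have no earlier image to match. Sample several grid squares and measure crystals whose ends and edges are clear. Go ahead with your negative stain, and leave gelatin out.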